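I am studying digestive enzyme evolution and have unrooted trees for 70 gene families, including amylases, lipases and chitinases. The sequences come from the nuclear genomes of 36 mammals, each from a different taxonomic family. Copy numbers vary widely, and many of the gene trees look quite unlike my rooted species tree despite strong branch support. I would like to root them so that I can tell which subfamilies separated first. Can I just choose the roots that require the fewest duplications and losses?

Yes, that is the appropriate analysis. Parsimony rooting needs extra care when genes move horizontally, as they often do in bacteria and archaea. In that setting one raises the transfer penalty, and switches to minimal ancestor deviation when transfers are numerous. Yours are nuclear enzyme genes from well-separated mammalian lineages, where horizontal transfer is negligible. Gene gain by duplication and subsequent loss readily produce both uneven copy numbers and trees unlike the species tree.

Start by labeling every gene with its species, and confirm that each locus is represented by only one isoform. Then run ordinary duplication-loss reconciliation with the program's usual weights. The model needs no transfer event, so there is no transfer penalty to adjust. Evaluate all possible root branches, keep the one with the lowest total, and report alternatives when they tie.

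Repeat this on bootstrap trees to see how stable each root is. Where a root depends on a few missing genes, check the assemblies for gaps or missed annotations. You can then read the order of subfamily splits from the rooted trees.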